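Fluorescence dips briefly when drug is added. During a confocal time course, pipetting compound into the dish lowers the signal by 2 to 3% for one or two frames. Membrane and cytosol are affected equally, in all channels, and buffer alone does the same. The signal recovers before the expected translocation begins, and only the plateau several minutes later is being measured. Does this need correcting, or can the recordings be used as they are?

The recordings can be used as they are. A brief dip that affects all channels and both compartments, and also occurs with buffer alone, is an addition artifact, most likely a small focus shift from pipetting. It has gone before translocation starts, so it doesn't affect the plateau.

Take the baseline from frames before the addition, leave the dip in any displayed traces, and mark when the compound went in. One sentence in the legend noting that buffer produces the same dip is enough.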